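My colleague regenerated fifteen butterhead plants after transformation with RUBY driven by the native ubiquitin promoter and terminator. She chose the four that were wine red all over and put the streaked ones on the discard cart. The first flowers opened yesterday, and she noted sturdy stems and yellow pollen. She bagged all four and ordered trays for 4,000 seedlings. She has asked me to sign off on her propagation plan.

The plan should change today, while most of the flowers are still to come. Sturdy stems and yellow pollen do not establish fertility in fully red RUBY lettuce. Such plants appear to be largely male sterile, and a sensible allowance is 0–50 selfed seeds each. Her four bags might hold 200 seeds between them, or almost nothing.

She should find flowering wild-type lettuce and wipe its pollen over the stigmas as new heads open. Each crossed head needs a tag and will be ready in about two weeks. Untouched heads can self, which also tests her cultivar, a useful check because experience with this effect is narrow.

The streaked plants should come off the cart. They generally produce seed, and some of their offspring may be red throughout. The tray order should wait for a count of filled seed, since even crossing tends to supply only tens per line.

Next time she should stagger wild-type sowings in advance or, if pink is enough, use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.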